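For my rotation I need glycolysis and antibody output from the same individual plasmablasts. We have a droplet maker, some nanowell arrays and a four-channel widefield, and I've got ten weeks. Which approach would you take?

I'd use droplets, held as a stationary monolayer in a glass chamber, DropMap style. Each traps one cell's lactate and antibody together, whereas open nanowells lose lactate by diffusion.

Make roughly 50 pL droplets at 0.2 to 0.3 cells each, containing anti-kappa magnetic nanobeads, fluorescent anti-IgG and an enzymatic lactate mix. Align the beads with magnets and image every 5 to 10 minutes for an hour at 37°C. I'd put a cell stain in DAPI, Alexa 488 anti-IgG in FITC and lactate in TRITC, having enriched or sorted the plasmablasts beforehand. Use serum-free medium with glucose, since serum contains lactate and LDH, and wash cells cold just before loading.

Spend three weeks on standards, two on a hybridoma and three on plasmablasts, leaving two spare. Test IgG and lactate standards together, then try live, activated B cells early, with and without lactate mix. Mouse B cells plus the mix can destroy Alexa 647 fluorescence even when standards look fine, so check whole-droplet intensity whichever dye you use. If many droplets fade, their IgG is unmeasurable, so change dye and retest. Also mix lactate-positive and blank droplets to check for leakage, which resorufin is prone to. Use early slopes, as lactate can saturate quickly, and confirm that 2-deoxyglucose suppresses the signal.

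If droplets aren't working by week four, switch to nanowells sealed with an antibody capture slide, using 2-NBDG uptake as a rough metabolic proxy. I'd start with nanowells if you need to recover the cells, or if only the arrays are running routinely in your lab.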